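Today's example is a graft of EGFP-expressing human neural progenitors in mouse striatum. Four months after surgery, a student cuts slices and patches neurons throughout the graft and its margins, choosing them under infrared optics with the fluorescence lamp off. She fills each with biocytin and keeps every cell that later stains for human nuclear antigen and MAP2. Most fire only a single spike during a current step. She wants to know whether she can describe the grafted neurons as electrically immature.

Now, ask how a cell got into her data. If it had needed to glow, we would worry, because reporters can shut down as progenitors become neurons, and picking green cells may then skip the most mature ones. But her lamp was off, and she established human origin by staining. A neuron that had lost its EGFP was as eligible as one that had kept it. So she can summarize firing for each mouse in the ordinary way and conclude that the sampled neurons are mostly immature at four months.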